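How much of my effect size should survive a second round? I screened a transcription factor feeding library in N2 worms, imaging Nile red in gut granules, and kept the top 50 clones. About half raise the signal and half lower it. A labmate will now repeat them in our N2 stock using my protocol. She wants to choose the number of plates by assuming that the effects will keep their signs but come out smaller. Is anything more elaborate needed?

Her assumption is fine. The case that needs more is a screen run in a hypersensitive strain, such as eri-1, followed by validation in wild type. There, silencing can differ in strength and in which tissues respond, and a few hits may swing well over to the other side. Those deserve their own category and follow-up experiments.

Both of your rounds use N2 with one protocol, so there is no such difference in RNAi sensitivity. What remains is regression to the mean: your top 50 were partly helped by chance, and that help will not recur.

Have her choose the smallest effect worth confirming, somewhat below the screening estimates, and run a standard power calculation using your plate-to-plate variation. She should include empty vector in every batch, express results as log2(clone / empty vector), and allow for 50 comparisons. Expect real hits to keep their direction and false ones to scatter around zero, occasionally just across it. You have no reason to budget for dilution series or tissue-specific strains.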